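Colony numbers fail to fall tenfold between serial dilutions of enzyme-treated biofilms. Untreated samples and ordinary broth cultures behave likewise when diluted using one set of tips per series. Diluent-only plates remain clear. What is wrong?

The likeliest cause is carryover from reusing tips along the series. Liquid on the inside and outside of a tip carries cells from concentrated tubes into dilute ones, so counts fall less than tenfold and the calculated titre climbs with dilution. Seeing it in broth cultures argues against the enzyme or biofilm clumping, and clear blanks argue against contaminated diluent.

Use a fresh tip for every transfer. Dispense 100 µL into 900 µL, discard the tip, vortex for about five seconds, and take the next aliquot with a new one. In microplates, transfer 20 µL into 180 µL, change tips, then mix about ten times. Plate with fresh tips too.

To confirm, dilute one broth culture both ways and plate in duplicate. With fresh tips, neighbouring dilutions should give similar calculated titres. Judge this using roughly 30 to 300 colonies per plate, or 3 to 30 per 10 µL spot, since crowded colonies merge and also flatten the series.

If the problem persists, check transfer and diluent volumes by weighing water, where 100 µL should weigh about 100 mg. A consistently wrong ratio suggests a volume error, while erratic ratios suggest poor mixing.

Repeat any earlier counts that matter, because carryover is too variable to correct afterwards.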